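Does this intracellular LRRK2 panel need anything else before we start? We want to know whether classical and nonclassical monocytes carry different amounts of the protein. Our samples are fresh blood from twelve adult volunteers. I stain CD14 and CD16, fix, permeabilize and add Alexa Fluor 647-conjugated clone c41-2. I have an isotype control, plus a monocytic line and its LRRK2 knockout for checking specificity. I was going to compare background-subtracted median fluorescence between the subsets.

**Best answer:** Go ahead as planned. This stain can fail in wild-type mice, whose cultured macrophages hold roughly a fifth as much LRRK2 as human ones. Their signal can disappear into knockout background, so mouse work may need Lrrk2-overexpressing BAC transgenics. Your blood comes from people, however, and human monocytes contain enough native protein to measure directly. Titrate the antibody, confirm that staining drops in your knockout line, and process all tubes in parallel. Then subtract each subset's own background median and compare the subsets within each volunteer.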